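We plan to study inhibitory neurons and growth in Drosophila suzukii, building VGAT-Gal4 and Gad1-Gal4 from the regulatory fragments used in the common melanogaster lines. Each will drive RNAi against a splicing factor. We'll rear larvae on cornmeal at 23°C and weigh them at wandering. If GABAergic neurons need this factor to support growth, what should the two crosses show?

You are letting a label define a cell type somewhere its coverage hasn't been mapped. Labels often turn up in additional populations, whose properties then get assigned to the intended one. A surface profile that isolates glial progenitors from spinal cord, for instance, collects mostly neurons from embryonic rat dorsal forebrain.

Your labels are the drivers. Both crosses may give lighter larvae, but that could happen even if your hypothesis is wrong.

In melanogaster larvae, these lines mark different populations, each only partly GABA-positive. VGAT-Gal4, unlike Gad1-Gal4, includes the growth-regulating insulin-producing cells (IPCs). For suzukii this is only a suspicion, so stain each reporter pattern for GABA and Ilp2, including the stage when growth diverges. If IPCs are labelled, knock the factor down with an IPC driver, even if insulin signalling looks normal. Then repeat the broad knockdown with Gal80 blocking Gal4 in IPCs, confirming that they lose the reporter. Weight should recover to the extent that they caused the deficit.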